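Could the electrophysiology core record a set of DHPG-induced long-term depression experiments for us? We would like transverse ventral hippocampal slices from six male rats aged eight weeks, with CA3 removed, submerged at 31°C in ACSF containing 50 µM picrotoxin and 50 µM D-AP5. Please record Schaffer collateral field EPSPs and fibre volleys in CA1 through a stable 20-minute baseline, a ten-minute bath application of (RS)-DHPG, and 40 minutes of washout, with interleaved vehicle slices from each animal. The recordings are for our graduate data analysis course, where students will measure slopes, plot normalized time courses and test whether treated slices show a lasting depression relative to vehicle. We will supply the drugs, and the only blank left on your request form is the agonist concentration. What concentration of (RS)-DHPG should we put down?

The racemic mixture is only half active enantiomer, so 100 µM (RS)-DHPG supplies about 50 µM of the S form. The usual working range for inducing this depression is 50 to 100 µM of the racemate, and I need to decide whether anything in this preparation pushes the choice to one end or outside it.

Eight-week-old rats are older than the juveniles often used, and the mechanism of the depression changes with maturity, but adult CA1 still expresses it. Ventral slices differ from dorsal ones in plasticity and excitability, yet they have the group I metabotropic receptors required, and I see no reason to expect them to need an unusual dose. Ten minutes in a submerged chamber at 31°C should allow ample exposure at ordinary flow rates.

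My main hesitation about the upper end would be bursting, because DHPG excites pyramidal cells, ventral tissue is already excitable, and picrotoxin removes inhibition. However, removing CA3 takes away the main source of recurrent activity, and D-AP5 restrains it further. The D-AP5 should not prevent the depression, which does not require NMDA receptors.

For the students, the important thing is an effect that stands clear of the variation among six animals. A lower concentration risks a marked dip during application followed by recovery to something too small to detect. Forty minutes of washout should be enough to distinguish that acute dip from the lasting component. The interleaved vehicle slices will reveal rundown, and the fibre volleys will show whether a smaller response simply reflects fewer axons being recruited, so neither calls for a change in the design.

I would put down 100 µM (RS)-DHPG for the ten-minute application and run the protocol as written. I am confident in that choice, and I expect a strong initial depression that partly recovers and settles below the vehicle level.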